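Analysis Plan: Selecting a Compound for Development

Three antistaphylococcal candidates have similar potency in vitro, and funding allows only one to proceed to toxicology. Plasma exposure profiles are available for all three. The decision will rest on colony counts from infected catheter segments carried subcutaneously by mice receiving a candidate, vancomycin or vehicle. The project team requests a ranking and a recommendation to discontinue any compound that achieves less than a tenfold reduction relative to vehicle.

A valid ranking requires that the compounds can reach the biofilm. Closed segments receive no blood flow and acquire plugs of tissue and immune cells. Protected luminal bacteria could then dominate every arm, compress the differences and cause a useful candidate to be dropped.

The decision will therefore use segments cut open along their length before seeding and implanted with the luminal face down against tissue. Placement will be verified during surgery and at necropsy.

Each mouse will contribute its mean log10 CFU. A compound's score will be the vehicle group mean minus its own group mean, with 1.0 corresponding to the tenfold threshold. Candidates will be ranked by score, with confidence intervals for their differences, across independent runs.

No compound will be discontinued on a run in which vancomycin fails to separate from vehicle. That outcome will prompt a review of placement and a direct comparison of closed and opened segments, since the improvement from opening is not well established. The recommendation will state that the ranking covers tissue-exposed biofilm and cannot establish efficacy inside intact catheters.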